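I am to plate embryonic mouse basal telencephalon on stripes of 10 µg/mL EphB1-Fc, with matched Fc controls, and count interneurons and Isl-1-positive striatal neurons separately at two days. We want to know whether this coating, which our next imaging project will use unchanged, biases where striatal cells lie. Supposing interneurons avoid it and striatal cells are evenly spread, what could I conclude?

Opposite preferences could cancel in a pooled count, but mine are separate.

What catches my eye is a negative result at a strength that suits a different responder. Cells with a higher threshold can look incapable under such a test. Indeed, striatal neurons that seem indifferent to 10 µg/mL EphB1-Fc accumulate at 50, which is why calling them unresponsive requires trying about fivefold more.

That error, however, needs a leap from one dose to the cells' general capacity, and my job involves none. The coating being tested is the very one we will use. Behaviour on stronger stripes cannot alter the answer.

I will keep to 10 µg/mL with 30 µg/mL clustering antibody and compare densities on and off the stripes. If they match, as on controls, I will report that this coating does not detectably bias striatal position.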